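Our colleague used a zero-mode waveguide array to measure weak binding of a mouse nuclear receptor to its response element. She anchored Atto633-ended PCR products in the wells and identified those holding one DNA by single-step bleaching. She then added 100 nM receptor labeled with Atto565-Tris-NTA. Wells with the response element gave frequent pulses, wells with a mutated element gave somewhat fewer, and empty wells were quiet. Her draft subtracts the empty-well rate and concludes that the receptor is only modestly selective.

The conclusion is premature, because occupied wells differ from empty ones in two ways: they contain DNA, and they contain what is left of Atto633. That dye has been reported to interact with Atto565-Tris-NTA. Any such pulses would survive the subtraction, raise both rates and mix into the dwell times. Bleaching ended the fluorescence without removing the material.

I recommend repeating the measurement with the dye cleaved off before the receptor arrives.

Remake both products with a restriction site, such as NdeI, about six bases from the 5′ end of the dye-bearing primer, keeping biotin on the other. Check that each is cleaved just once and retains the receptor's full footprint with DNA on either side.

Load the products one after the other on the same array, noting the newly occupied wells each time and recording fixed reference marks. Use dilute loading and brightness to select single molecules. The dyes must survive mapping, because their disappearance will be the evidence of cutting.

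Enzyme access may be slower in narrow wells, so first find an amount and time at which signal loss levels off, relative to a mock digest. Apply those conditions with the lasers off and the chip unmoved. Rinse out the enzyme, its buffer and the released ends. Take another image, realign it and disqualify wells that remain red. On a spare chip, use a DNA stain to establish that digestion leaves the templates behind. Finally, start recording, add receptor and count pulses in the qualifying wells.

The original result may yet hold. The interaction rests on a qualitative observation on a different surface, and whether bleached dye sticks has not been shown. She can settle this by running the mutant DNA cut, uncut and bleached, each with labeled receptor and with free label. If all behave alike, future runs need no digestion. If selectivity stays modest once the dye is gone, it may well be a property of the receptor.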